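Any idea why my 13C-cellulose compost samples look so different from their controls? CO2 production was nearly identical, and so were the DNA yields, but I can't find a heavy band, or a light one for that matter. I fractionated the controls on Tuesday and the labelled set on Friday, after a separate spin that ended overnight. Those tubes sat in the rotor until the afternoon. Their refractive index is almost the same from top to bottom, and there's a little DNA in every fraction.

Your labelled tubes have lost their density gradient, as the flat refractive index shows. Most likely it decayed while they sat in the stopped rotor, helped by any jolting or braking. Check the run log too, because such a flat profile could mean the spin aborted early and never formed one.

The DNA should be fine. Pool each tube's fractions, readjust to your usual starting density (about 1.725 g/mL for CsCl), top up and respin, typically for 40 hours or more at around 177,000 g and 20 °C. If you've already precipitated them, pool the DNA into fresh solution, or use spare extract.

Include a control in that run, use the hold setting so it spins until you arrive, then stop without the brake and fractionate straight away.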